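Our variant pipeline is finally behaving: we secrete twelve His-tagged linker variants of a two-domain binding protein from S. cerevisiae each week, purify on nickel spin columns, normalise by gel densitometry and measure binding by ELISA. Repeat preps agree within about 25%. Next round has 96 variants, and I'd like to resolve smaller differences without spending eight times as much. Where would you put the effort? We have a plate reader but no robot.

I'd put the effort into dropping purification and densitometry, which probably account for most of your labour and much of that 25%. Grow three independent transformants per variant in deep-well plates and assay cleared, buffered supernatants with a multichannel pipette.

Measure concentration with a sandwich ELISA against parts the variants share, such as the tag and one domain, using purified parent as the standard. Then measure binding at four dilutions spanning the parent's EC50 and fit potency relative to the parent. That's about fifteen binding plates with controls, so if that's too many, screen at two dilutions first. Put the parent and an empty-vector supernatant on every plate, and shuffle positions between replicates. Three independent replicates bring a 25% CV down to a standard error of about 15%.

If you can label the target, an even simpler option is to saturate a limiting anti-His coat with each supernatant, so every well captures about the same amount. This needs decent expression and may hide avidity effects that your linkers are meant to change.

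Pilot it on your existing twelve, including one sample assayed repeatedly. If that alone varies by nearly 25%, fix ELISA washing and timing first. Save the spin columns for the best ten or so, with full curves and a gel, since clipped linkers and aggregates can both masquerade as affinity changes.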